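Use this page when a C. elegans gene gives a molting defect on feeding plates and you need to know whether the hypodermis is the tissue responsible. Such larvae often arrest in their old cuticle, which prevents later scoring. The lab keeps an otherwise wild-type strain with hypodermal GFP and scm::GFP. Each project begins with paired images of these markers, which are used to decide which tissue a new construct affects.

These image pairs come from worms expressing a GFP hairpin in the hypodermis, so one marker reports local silencing and the other reports effects next door. Systemic RNAi might suggest that both will vanish, yet the seam can remain as bright as in controls.

1. Express an intron-spaced GFP hairpin from dpy-7syn1. Avoid native dpy-7, which also has weak activity in dividing seam cells.
2. Inject the stock strain, adding a red co-marker to identify carriers. Local knockdown is expected, so no transport mutation is needed initially.
3. Reuse exposures set for each tissue on non-carrier siblings, because overexposure can hide seam changes.
4. Log signals as absent, reduced or unchanged for individual worms, since silencing is uneven.
5. Recheck whenever the driver, dose or stage changes. Evidence for sparing is limited and qualitative, and other groups sometimes see spread.
6. If seam GFP weakens, repeat in a sid-1 mutant. Returning signal indicates transport, and continued loss suggests promoter leakage.
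7. Once the control passes, substitute your gene's fragment and compare molting in carriers and non-carriers to test the hypodermal requirement.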